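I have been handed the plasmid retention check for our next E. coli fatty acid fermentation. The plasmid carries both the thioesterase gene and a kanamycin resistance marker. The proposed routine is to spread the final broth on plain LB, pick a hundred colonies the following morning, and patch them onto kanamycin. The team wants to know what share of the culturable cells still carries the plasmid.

Patching only tells me about the colonies I can see when I pick, so those need to represent all the cells able to form one. That gives me pause. There are reports of fatty-acid-producing E. coli adding colonies for about five days on plain LB, with one night at 37°C and the remainder at room temperature. Other producers finish by the second night, and I do not know how ours behaves.

If the plasmid-bearing cells come up late while plasmid-free cells come up promptly, morning picks would exaggerate plasmid loss. That is only a possibility for our broth, but I can test it on the same plates.

First, I will spread several dilutions on antibiotic-free LB, aiming for plates sparse enough that early colonies will not cover later ones. I will add the non-producing host as a control, plus a blank so that I can spot contamination during the longer wait.

Second, after a night at 37°C, I will mark every colony in one colour. The plates will then go into a bag on the bench so that they stay moist.

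Third, I will mark newcomers in other colours on days two and five. If the total is still moving, I will carry on until it stops.

Fourth, I will patch every colony from the chosen plates, or a random sample regardless of size, onto kanamycin and plain LB. I will note each colony's colour and give the patches time to grow too.

Fifth, I will calculate retention as the number growing on both media divided by the number growing on plain LB. That describes the culturable cells, which is what the team asked for. A late colony counts as one survivor, exactly as an early one does.

The colours will show whether morning picking would have given a different answer. If almost nothing arrives late, we can use the quick routine for this process in future. For this run, I will allow five days for the plates and pick only once the count is steady.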